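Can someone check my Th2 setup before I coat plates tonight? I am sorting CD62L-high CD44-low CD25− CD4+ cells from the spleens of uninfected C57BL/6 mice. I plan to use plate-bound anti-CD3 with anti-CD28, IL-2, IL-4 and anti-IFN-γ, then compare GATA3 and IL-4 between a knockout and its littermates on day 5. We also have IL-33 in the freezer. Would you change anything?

Go ahead and coat the plates, because your setup suits your cells.

The time to drop anti-CD3/CD28 is when Th2 cells have already been primed by a helminth infection and you want them to become ST2+ and tissue-resident-like. Those cells do best in IL-2 plus IL-33, and restimulating them cuts the percentage and total of ST2+ cells even if IL-33 is there.

You are starting with naive cells from uninfected animals, so there is no earlier priming to build on. They need receptor stimulation and costimulation to activate, IL-4 to direct differentiation, and anti-IFN-γ to limit Th1 skewing. They would barely respond to IL-2 and IL-33 alone, and your question does not require IL-33.

Activate for two to three days, then transfer to uncoated wells with IL-2 and IL-4, splitting as needed. On day 5, stain for GATA3, and measure IL-4 after PMA/ionomycin with a secretion inhibitor. Include an activated, unpolarized control for each genotype, and record viable counts so that poor growth is not mistaken for poor differentiation.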